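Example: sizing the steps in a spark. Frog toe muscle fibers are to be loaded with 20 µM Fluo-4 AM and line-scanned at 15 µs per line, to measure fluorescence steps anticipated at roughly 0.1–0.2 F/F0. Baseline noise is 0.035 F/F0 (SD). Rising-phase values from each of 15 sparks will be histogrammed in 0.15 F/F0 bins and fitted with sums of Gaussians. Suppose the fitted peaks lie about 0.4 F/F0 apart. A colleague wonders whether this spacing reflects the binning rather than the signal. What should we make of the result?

Two histogram peaks need a lower bin between them, so bins of 0.15 F/F0 cannot show separate maxima closer than 0.30. Steps of 0.1–0.2 would put roughly one level in every bin and merge. The observed 0.4 spacing is only 2.7 bins, close to the roughly three-bin spacing typical of local maxima in randomly fluctuating counts. Binning is therefore large enough to account for the whole result.

The low baseline noise offers no protection, because the bins are more than four standard deviations wide and discard that precision. Sampling adds a second difficulty. A rise lasting a few milliseconds supplies only a few hundred values, with photon noise increasing as the spark brightens, and a flexible sum of Gaussians will readily fit chance bumps.

The colleague's concern holds, and 0.4 F/F0 should not be reported as the step size. It most likely reflects the analysis, and it neither establishes nor excludes smaller steps. The values should be reanalysed unbinned, or with bins of about 0.03–0.05 and shifted origins, alongside simulated smooth rises with matched noise. Real steps should keep their spacing, exceed what the smooth simulations produce, and appear as plateaus in the time traces.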